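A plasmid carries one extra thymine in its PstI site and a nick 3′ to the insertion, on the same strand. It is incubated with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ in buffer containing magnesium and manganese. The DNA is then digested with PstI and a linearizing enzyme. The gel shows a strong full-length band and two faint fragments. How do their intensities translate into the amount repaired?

Begin with what the gel measures:

C = 100 × fragments / (fragments + full-length linear DNA).

Fragments require a break in each strand. In repaired molecules (R), PstI makes both. In unrepaired molecules, PstI still nicks the insertion-free strand. If Mlh1-Pms1 has cut the opposite strand within about five nucleotides of the mispair, these molecules (N) usually yield identical bands. Therefore:

C(complete) = R + N.

Removing Mlh1-Pms1, Msh2-Msh6, PCNA or RFC should eliminate N, so none of those blanks can measure it. However, R requires synthesis and N does not. A tube missing only polymerase therefore isolates N:

R ≈ C(complete) − C(no polymerase).

Report both raw values. The relation is approximate because polymerase may truly repair some molecules counted as background, and the correction matters most when R is small.

R can also include strand displacement by polymerase δ without mispair recognition. Msh2-Msh6 can suppress this route, so subtracting a tube without it risks overcorrection. Instead, substitute Msh2-Msh6(F337A), which binds mispairs poorly but retains suppression. The mispair-dependent part of R should vanish.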